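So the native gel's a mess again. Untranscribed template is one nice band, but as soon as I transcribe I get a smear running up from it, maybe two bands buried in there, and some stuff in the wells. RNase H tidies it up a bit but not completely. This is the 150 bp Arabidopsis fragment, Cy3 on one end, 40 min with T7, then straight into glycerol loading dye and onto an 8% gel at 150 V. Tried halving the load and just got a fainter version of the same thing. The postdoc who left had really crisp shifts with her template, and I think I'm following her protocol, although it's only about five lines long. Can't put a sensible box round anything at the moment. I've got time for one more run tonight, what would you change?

I'd add a cleanup before loading. Most likely, polymerase and excess RNA are still stuck to your template, which would explain the material in the wells and why RNase H only partly helps. Halving the load wouldn't fix either.

For tonight:

1. Transcribe enough for five lanes, and take one portion out at 10 minutes. Stop each with EDTA in slight excess over the magnesium, except the portion for RNase H, which needs magnesium.

2. Add NaCl to about 0.3 M and RNase A to about 5 µg/ml, and incubate for 15 to 30 minutes at 37 °C. This removes free RNA and tails, while the salt helps protect the hybrid. Do the RNase H digestion, also at 37 °C, before adding the salt.

3. Follow with proteinase K at about 0.2 mg/ml for 20 minutes at 37 °C. Load in glycerol without heating, leaving out the tracking dyes, which can interfere with the scan.

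4. Flush the wells and run at 80 to 100 V in cold buffer, since a warm gel can smear the shifted species. If you're casting a fresh gel, 6% will let them enter more easily.

Run untranscribed template, then the 40-minute reaction four ways: untreated, proteinase K only, both enzymes, and RNase H followed by both. Add the 10-minute sample with both enzymes, and the postdoc's template if there's any left.

If proteinase K clears the wells, it was bound protein. If RNase A collapses the smear, it was RNA tails and tangles. If 10 minutes looks sharper, you were transcribing for too long. Whatever survives the cleanup but disappears with RNase H is R-loop.

Your fragment may simply form R-loops of several lengths and never look as crisp as hers. In that case, box the whole region above the duplex, divide by the total lane signal, and subtract the same fraction from the RNase H lane.

If a band survives RNase H, look for runs of G in the non-template strand before subtracting it. A G-quadruplex there can make an R-loop partly resistant, so you'd undercount. This varies with template and enzyme, so check with a digestion time course. If the band clears with longer digestion and is absent when 1 mM ITP plus 4 mM GMP replaces GTP, which weakens the hybrid, count it in the lane without RNase H.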